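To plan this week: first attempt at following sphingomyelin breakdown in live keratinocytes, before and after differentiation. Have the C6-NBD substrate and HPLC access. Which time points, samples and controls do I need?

Start with 0, 15, 30, 60 and 120 minutes in triplicate, comparing proliferating cells with cells given 1.2 mM calcium for three to four days. Stagger seeding to assay both together, and confirm differentiation with involucrin or keratin 10.

Load 2 to 5 µM substrate on fatty-acid-free BSA for 30 minutes in the cold, wash, then chase serum-free at 37 °C. Extract both cells and medium.

Include unlabeled cells, cell-free substrate, and NBD standards for sphingomyelin, ceramide, glucosylceramide and free fatty acid. An hour's pretreatment with 20 µM desipramine tests for an acid sphingomyelinase contribution.

Express products as a fraction of total recovered NBD lipid, since loading changes with differentiation. Count glucosylceramide as breakdown too, because the released ceramide is quickly glucosylated.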